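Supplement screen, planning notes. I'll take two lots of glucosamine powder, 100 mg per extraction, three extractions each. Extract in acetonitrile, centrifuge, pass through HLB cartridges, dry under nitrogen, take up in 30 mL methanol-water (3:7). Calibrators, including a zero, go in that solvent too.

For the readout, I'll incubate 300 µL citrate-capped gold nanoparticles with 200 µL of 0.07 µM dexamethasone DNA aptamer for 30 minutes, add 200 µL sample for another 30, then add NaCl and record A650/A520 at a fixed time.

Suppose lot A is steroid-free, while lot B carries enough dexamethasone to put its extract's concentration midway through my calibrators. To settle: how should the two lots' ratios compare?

I'll follow the dexamethasone first. It dissolves adequately in acetonitrile, while glucosamine salts and any accompanying sodium or potassium chloride mostly stay in the pellet. Could I lose it on the cartridge? HLB retains steroids from water but only weakly from acetonitrile, so it should emerge in the liquid passing through, which is the fraction to keep and dry. It won't evaporate under nitrogen, and it should redissolve at a concentration that the calibrators already reach in the same solvent. Modest losses would shrink the difference between lots without reversing it.

Next I wonder whether something travelling with it could aggregate the gold and make lot A look positive. Salt and protonated glucosamine are the obvious candidates. If all 100 mg reached the final 30 mL, I'd have roughly 15 mM as the hydrochloride, or about 4 mM during incubation, which could matter. But very little dissolves in acetonitrile. Even a generous 1% carryover gives only about 40 µM in the tube, tiny beside the millimolar salt needed for aggregation. Greasy additives could extract better, but a plain powder offers little of them, and cleanup and dilution reduce them further. Methanol is matched in the calibrators, so its effect is already in the zero.

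In the assay tube, aptamer adsorbed on the gold protects it against salt. Dexamethasone weakens that protection, so adding NaCl produces more aggregates, raising absorbance at 650 nm and lowering it at 520 nm. The extracted steroid should behave just as it does in the calibrators.

I therefore expect lot B to give the higher A650/A520, close to the middle calibrator and more purple or blue. Lot A should stay redder, with a ratio close to the zero calibrator.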